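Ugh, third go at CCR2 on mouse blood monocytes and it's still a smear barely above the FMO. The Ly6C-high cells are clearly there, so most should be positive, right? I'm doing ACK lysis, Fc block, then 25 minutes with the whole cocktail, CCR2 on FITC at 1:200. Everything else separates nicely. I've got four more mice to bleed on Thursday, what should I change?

Yes, nearly all Ly6C-high monocytes should be positive. I suspect FITC is too dim, and CCR2 also tends to stain poorly in the cold.

For Thursday, switch to PE, APC or BV421. After Fc block, stain CCR2 alone for 15 to 20 minutes at 37°C, then add the remaining cocktail on ice. Your 1:200 may also be too dilute, so use spare blood from the first mouse to compare 1:25, 1:50 and 1:100, warm and cold. Do that even if you're stuck with FITC.

Process the blood promptly and keep ACK brief, since CCR2 internalizes readily. Neutrophils make a handy internal negative. If it still smears, stain whole blood before lysis, then try another clone (SA203G11 and 475301 are the usual ones).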